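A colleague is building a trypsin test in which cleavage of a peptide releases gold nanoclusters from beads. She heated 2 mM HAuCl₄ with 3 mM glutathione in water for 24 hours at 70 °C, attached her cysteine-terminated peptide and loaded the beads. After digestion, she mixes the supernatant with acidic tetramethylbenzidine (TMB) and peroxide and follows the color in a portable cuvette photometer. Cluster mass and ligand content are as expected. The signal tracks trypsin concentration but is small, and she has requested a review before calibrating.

Most people would first add more beads or let the color develop longer. Both can raise the background, and neither improves the catalyst. Her synthesis runs at its natural pH of about 2, whereas growth near pH 10 yields clusters some 30 times as active. Mass and ligand content are similar either way, so her checks could not expose this.

She should mix the gold and glutathione as before, add seven equivalents of NaOH per gold, and verify pH 10 before the heat goes on. After 24 hours at 70 °C, she should add peptide to about 0.5 mM, heat for 12 more hours and exchange into phosphate-buffered saline on 10 kDa filters.

The cuvette reaction must remain acidic. She can compare old and new clusters at matched gold concentration in TMB with 1 M peroxide near pH 3, subtracting a cluster-free blank from each initial slope at 652 nm. If they differ little, she should recheck the growth pH and try several NaOH doses. The assembled sensor may improve only severalfold, so it needs its own calibration.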